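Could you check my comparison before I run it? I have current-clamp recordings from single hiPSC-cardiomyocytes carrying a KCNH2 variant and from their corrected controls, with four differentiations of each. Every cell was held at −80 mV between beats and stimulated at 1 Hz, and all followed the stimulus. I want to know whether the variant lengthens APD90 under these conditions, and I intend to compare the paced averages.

Go ahead with the paced comparison. Pacing can hide an APD difference in spontaneously beating cells, probably because the stimulus arrives before the lines drift to different late-diastolic voltages. Your cells were held at −80 mV, so there is no drift to interrupt. They also all followed 1 Hz, so none were lost for having long action potentials.

Average APD90 over at least ten consecutive stable beats per cell, then compare genotypes, accounting for differentiation. Report the difference and its confidence interval as applying at that voltage and rate.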